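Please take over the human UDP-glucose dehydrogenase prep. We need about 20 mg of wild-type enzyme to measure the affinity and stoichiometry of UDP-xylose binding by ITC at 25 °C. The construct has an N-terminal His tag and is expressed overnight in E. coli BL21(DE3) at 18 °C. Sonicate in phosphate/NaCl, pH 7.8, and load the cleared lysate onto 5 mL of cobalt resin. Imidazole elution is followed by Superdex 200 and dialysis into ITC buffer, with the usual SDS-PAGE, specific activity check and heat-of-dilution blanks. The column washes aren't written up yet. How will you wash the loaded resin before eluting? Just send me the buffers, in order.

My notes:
Twenty milligrams on 5 mL of cobalt leaves spare capacity for host proteins, but modest imidazole and the Superdex should handle those. Much above 10 mM risks bleeding my enzyme off. The catalytic cysteine would like a reductant, but DTT damages this resin, and a quick column can manage without it.

The less visible contaminant is whatever sits in the UDP-sugar site. E. coli should not supply much UDP-xylose, which is initially reassuring. However, BL21(DE3) tends to have its lipid A aminoarabinose pathway switched on, and that runs through UDP-4-keto-xylose and related UDP-pentoses. These closely resemble my titrant and cannot be turned over. Any that came along would lower the apparent stoichiometry or weaken the apparent affinity, the very numbers we want.

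Would the later steps clear them? Weak binders will leave, but the enzyme stays at tens of micromolar and closes around inhibitors of this kind, so a tight ligand could keep rebinding through gel filtration and dialysis. The gel and dilution blanks would miss it, and an activity assay with diluted enzyme and saturating substrate would look normal.

Displacement is easiest while the protein is immobilised. UDP-glucose can compete for the site, and including NAD+ converts it to UDP-glucuronate, which binds more weakly and should wash away. Carryover is a risk I cannot quantify, but I am fairly sure it justifies an extra hour. I will also check a heat-denatured aliquot's supernatant at 260 nm before titrating, to catch leftover nucleotide, including what I added.

The buffers I will send all use 50 mM sodium phosphate, 300 mM NaCl, pH 7.8. First comes 50 mL with 5 mM imidazole, cold. Second is 25 mL with 2 mM UDP-glucose and 2 mM NAD+, run slowly over thirty minutes at room temperature. Third is 100 mL of the base buffer alone, cold, continuing until absorbance at 260 nm reaches baseline. Last is 25 mL with 10 mM imidazole, followed by elution.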